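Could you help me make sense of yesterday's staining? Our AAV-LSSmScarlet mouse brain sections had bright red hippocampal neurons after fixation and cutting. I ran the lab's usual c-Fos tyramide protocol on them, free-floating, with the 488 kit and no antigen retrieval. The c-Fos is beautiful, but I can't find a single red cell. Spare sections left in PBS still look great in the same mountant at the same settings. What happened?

My best bet is that the peroxide block destroyed the LSSmScarlet fluorescence. Most tyramide protocols include one, and even 0.3% for 15 minutes at room temperature can quench this protein completely. Your PBS spares clear the virus, fixation, mountant and settings.

1. Find the damaging step. Put one spare section through the block alone, one through the tyramide reaction and stop solution, and one through the detergent buffer. Compare them with PBS, exciting at 470 to 488 nm and collecting around 600 nm.
2. If the block is responsible, omit it, since no lower dose is known to be safe. This often works in well-perfused brain. Check background with a no-primary section, and endogenous peroxidase with one given tyramide but no HRP conjugate.
3. The reaction buffer contains much less peroxide, but may still dim the reporter. If it does, shorten the reaction to 2 to 5 minutes and replace the stop solution with thorough washes. Detergent is less likely, but 0.1% Triton is gentler.
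4. Try rescuing yesterday's sections, since the protein is probably still there. Use an anti-RFP that recognises LSSmScarlet, around 1:500 overnight at 4°C, with a 647 secondary. Choose a different host from your c-Fos antibody.

For the next batch, I'd try c-Fos with an ordinary 647 secondary, which is usually sensitive enough. That avoids peroxide and also keeps bright 488 signal from bleeding into your red channel. If you need tyramide, include anti-RFP routinely. Before relying on native fluorescence, image the same cells before and after staining to check that the dim ones survive.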